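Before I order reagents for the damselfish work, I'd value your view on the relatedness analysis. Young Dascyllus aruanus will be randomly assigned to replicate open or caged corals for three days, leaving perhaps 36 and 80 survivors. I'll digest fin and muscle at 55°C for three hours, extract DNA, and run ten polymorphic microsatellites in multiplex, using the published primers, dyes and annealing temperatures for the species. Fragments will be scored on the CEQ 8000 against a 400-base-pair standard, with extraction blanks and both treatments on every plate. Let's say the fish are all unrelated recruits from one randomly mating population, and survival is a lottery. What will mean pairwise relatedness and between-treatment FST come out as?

Both statistics come from allele sharing. Relatedness asks whether two fish share more alleles than the population frequencies predict, and FST asks whether the groups' frequencies differ by more than sampling allows. With unrelated recruits and lottery survival, there is no excess for either to find.

I do wonder about stutter or long-allele dropout turning some heterozygotes into apparent homozygotes. To separate the treatments, though, those errors would have to fall differently on caged and open fish, and yours share primers, extraction and plates. Fresh tissue and established markers should also keep them uncommon. They might trim heterozygosity slightly in both groups, but that wouldn't appreciably move either statistic.

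So I'd expect mean pairwise relatedness of about zero in both treatments, perhaps slightly negative, roughly −0.01, if you estimate allele frequencies from these same 116 fish. Individual pairs will scatter widely with ten loci, and some will resemble half-sibs by chance. FST should be within roughly a few thousandths of zero, on either side, and very probably nonsignificant. I'd go ahead and order.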